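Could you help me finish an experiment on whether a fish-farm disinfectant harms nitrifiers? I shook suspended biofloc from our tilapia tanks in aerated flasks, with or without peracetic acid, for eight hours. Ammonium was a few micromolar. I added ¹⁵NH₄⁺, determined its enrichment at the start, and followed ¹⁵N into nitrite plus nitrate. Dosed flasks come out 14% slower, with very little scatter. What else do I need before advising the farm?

You need to find out whether the ammonium stayed equally labeled in both sets. Biofloc releases unlabeled ammonium, and damaged cells may release more. Nitrifiers working at an unchanged pace would then make less labeled product, enough to explain your 14%. Every dosed flask would share that error, so low scatter is no reassurance.

1. Repeat the run, sampling at zero and three later times.
2. At each time, measure ammonium concentration and its ¹⁵N fraction, F, along with the labeled products.
3. Divide each flask's ¹⁵N accumulation rate by its own time-averaged F. This step matters most.
4. If ammonium is subsaturating or differs with dosing, also compare first-order constants, dividing each rate by mean ammonium concentration.

Should F prove unmeasurable, run parallel flasks with ¹⁵NO₂⁻, matching the ammonium and nitrite additions across sets, and estimate oxidation from the supply of unlabeled nitrite. Confirm that label leaving nitrite reaches nitrate, because flocs can consume nitrite in other ways.

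Tell the farm that the disinfectant inhibits oxidation only if the decrease persists after one of these checks.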